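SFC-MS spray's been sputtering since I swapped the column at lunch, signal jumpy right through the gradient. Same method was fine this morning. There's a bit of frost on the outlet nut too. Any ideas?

You almost certainly have a leak at the column outlet fitting. Escaping CO2 cools as it expands, which frosts the nut, and the uneven flow reaching the source makes the spray sputter.

Stop the flow, let the system depressurise fully and allow the nut to thaw. Undo it, check the ferrule and tube end, then push the tubing fully home and hold it there while you tighten. Replace the ferrule if it's scored or flattened. A steel ferrule swaged for the old column may sit at the wrong depth for the new one, especially across brands, so use fresh tubing and a new fitting in that case. Extra force can ruin the port.

Repressurise and check both column ends with a drop of isopropanol and water, looking for bubbles. If the nut stays frost free and the back pressure holds steady, inject a standard and compare it with this morning's.

Should the spray still sputter, check the make-up flow and the connections at the tee, which are easily knocked during a swap, and reprime that pump. After that, refit the old column. If it runs cleanly, the new one may have a damaged port or need flushing to waste with 10 to 20 column volumes.

Rerun anything acquired since lunch, as some sample will have escaped through the leak.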